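A well of hormone-deprived prostate cancer cells can glow brighter with the viability dye resazurin after an anti-androgen drug, without gaining any cells. Each cell seems to convert more dye, so an inhibitor passes for a growth stimulant.

Bacteriologists meet something similar. In certain Vibrio mutants lacking export pumps, a gene used to signal iron hunger turns up because an envelope stress response also controls it. Other iron-responsive genes stay flat. In both cases, the intervention has its own route to the signal.

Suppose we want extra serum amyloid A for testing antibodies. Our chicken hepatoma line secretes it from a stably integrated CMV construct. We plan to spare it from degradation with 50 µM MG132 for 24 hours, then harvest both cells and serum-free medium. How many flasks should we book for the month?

That calculation assumes the drug changes destruction while leaving manufacture alone. But whatever cells must make is exposed to anything that disturbs those cells. Here MG132 stands where the anti-androgen and the pump mutation stood, and the supply of transcript corresponds to dye conversion or the iron gene's activity. Those signals rose, whereas this one can fall, a direction that analogy could not have supplied. A schedule built on a bigger yield could leave us badly short.

The constitutive CMV promoter does not protect the transcript. In these cells, such long, heavy dosing lowers the mRNA and can cut protein severalfold in both cells and medium. The cause is unknown and the evidence is narrow. Before booking anything, pilot 1–10 µM for 2–8 hours against matched vehicle. Measure viability, transgene mRNA and protein in both fractions, and include an untreated 24-hour harvest. Calculate flask numbers from the best measured yield, and leave out the drug if it cannot beat the untreated cells.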